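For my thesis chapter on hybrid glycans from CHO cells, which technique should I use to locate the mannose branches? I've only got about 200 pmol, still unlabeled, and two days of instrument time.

I'd use porous graphitic carbon LC with negative-ion MS/MS on the reduced glycans. It separates isomers, gives fragments specific to each arm, and needs only about 5 to 20 pmol per injection. Finish the preparation before your instrument time starts.

1. Keep half the sample untouched. Practice on released RNase B glycans, which also give you Man5 as a reference.

2. Reduce about 100 pmol in 20 µL of 1 M sodium borohydride in 50 mM KOH for three hours at 50 °C, so anomers don't split your peaks. Neutralize with acetic acid, desalt by cation exchange, dry repeatedly from methanol to remove borate, and clean up on a carbon tip.

3. On day one, run the reference, a blank and your sample on a capillary column in 10 mM ammonium bicarbonate, going to about 40% acetonitrile over an hour. Fragment singly and doubly charged precursors, starting near 35% collision energy on a trap.

4. Look for the D ion and its water loss, which report the 6-arm. A pair at m/z 647 and 629 indicates three mannoses on that arm, while 485 and 467 indicates two. Assign the 3-arm by difference.

5. On day two, repeat weak spectra and run aliquots digested overnight with mannosidase. Jack bean enzyme confirms exposed mannoses, while a linkage-selective one helps establish whether a lone outer mannose is 3- or 6-linked, which the D ion mass won't tell you.

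CHO hybrids are often sialylated, which suppresses these diagnostic fragments, so treat a portion with sialidase beforehand.

If you have no carbon column, permethylate about 100 pmol and use nanospray MSn of the sodium adducts. That gives good branching evidence, but losses are greater and isomers remain mixed. Fluorescent labeling with HILIC and exoglycosidases is better if you mainly need proportions. In the chapter, distinguish the linkages you measured from those inferred from biosynthesis.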